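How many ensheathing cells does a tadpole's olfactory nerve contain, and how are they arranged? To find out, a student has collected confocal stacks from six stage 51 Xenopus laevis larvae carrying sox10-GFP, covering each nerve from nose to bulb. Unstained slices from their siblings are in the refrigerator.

Most people would boost GFP with antibody and count. But cells seen equal cells present times the fraction labeled, and antibody only brightens cells already expressing GFP. Here those are a few round, mainly superficial cells of unknown identity.

The wrapping cells contain vimentin, so stain for that (1:250, two nights, 4°C) and counterstain nuclei. Count fusiform cells surrounding axon bundles at every depth, expecting roughly 300 putative ensheathing cells per nerve. Reports from other labs vary, so compare both labels in your own slices.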